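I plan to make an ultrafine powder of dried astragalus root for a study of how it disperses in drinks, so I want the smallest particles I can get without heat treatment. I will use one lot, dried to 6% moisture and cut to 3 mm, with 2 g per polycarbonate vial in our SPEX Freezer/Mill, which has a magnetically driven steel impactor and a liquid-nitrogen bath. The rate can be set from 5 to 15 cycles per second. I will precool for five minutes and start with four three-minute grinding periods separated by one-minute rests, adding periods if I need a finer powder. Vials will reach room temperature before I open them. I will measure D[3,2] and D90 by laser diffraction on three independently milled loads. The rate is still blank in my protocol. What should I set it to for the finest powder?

The rate sets how often the coils reverse, but the impactor still needs time to cross the vial and strike the end plug. Going from 5 to 10 cycles per second should roughly double the useful blows. At 15, each crossing gets only about 33 milliseconds, compared with 50 at 10. If the root slows the impactor enough, the field will reverse before it lands properly, and I will get more strokes with less force behind each. The finest powder could therefore come from the middle of the range.

My load makes that a real possibility. Two grams is not much mass, but 3 mm pieces of fibrous root are bulky, and the powder they become can cushion the ends. The last fibers, which will set D90, probably need hard blows more than frequent ones. Still, I cannot calculate where the stroke begins to shorten, and this load might move freely even at 15.

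Warming points the same way. The bath is cold, but polycarbonate conducts heat poorly, so faster grinding for three minutes with only a minute of rest could leave the contents less brittle. At 6% moisture and under liquid nitrogen, I doubt they would get anywhere near sticky, so this is the smaller concern. Condensation should not confuse the comparison either, since I am warming the vials before opening them.

Could I just make up for a poor rate with more periods? Only partly. Extra time replaces missing blows, but it will not do much if the blows are too weak to break what remains. Even at a good rate, fine particles eventually cushion the impacts and press into aggregates, so D[3,2] may level off or climb while wear on the vial continues.

I will set it to 10 cycles per second. I am fairly sure that beats 5, and only moderately sure it beats 15. Before the three measured loads, I will run one pilot load each at 10 and 15 for the same twelve minutes, and switch only if 15 is clearly finer on both measures. I will stop adding periods once D[3,2] and D90 no longer fall by more than the scatter between loads.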